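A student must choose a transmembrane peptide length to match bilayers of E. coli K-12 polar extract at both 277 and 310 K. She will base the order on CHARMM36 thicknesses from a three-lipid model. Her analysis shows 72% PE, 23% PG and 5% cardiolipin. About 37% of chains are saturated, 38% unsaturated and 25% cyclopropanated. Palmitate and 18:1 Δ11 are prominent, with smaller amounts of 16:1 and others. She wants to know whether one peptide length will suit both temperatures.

Bilayer thickness arises from how all the tails pack together. Straighter, more closely packed tails give a thicker core, so excess order in a model points toward too long a peptide.

**Question 1. Why might the commonest native lipids mislead her?**

Placing palmitoyl at every sn-1 position makes half the chains saturated, which can cause partial gelling in the cold. Even at correct saturation, omitting minor chains removes variety in length and kink position. With Δ11 as the only unsaturated chain, the bilayer can be several hundredths of a nanometre too thick and begin ordering. That offset is less than one helical residue, but gel patches could wrongly persuade her that she needs a second peptide.

**Question 2. What should she build?**

She first assigns every measured chain to the saturated, unsaturated or cyclopropanated class. She then matches headgroups and class fractions together using Σxᵢnᵢ/ΣxᵢNᵢ, where xᵢ is a lipid's mole fraction, nᵢ its chains in that class and Nᵢ its total chains.

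She represents unsaturated chains with non-native oleoyl, 18:1 Δ9, and rings with cy17:0 cis-9,10, because central kinks disrupt packing enough to offset lost variety. A suitable start is 72% POPE, 23% PG with two cy17:0 chains, and 5% cardiolipin with one cy17:0, two palmitoyls and one oleoyl. This yields 39% saturated, 37% unsaturated and 24% cyclopropanated chains. Leaving palmitoyl off PG keeps saturation near her target.

**Question 3. When can she order the peptide?**

Evidence across laboratories is mixed, so she should first simulate the full composition alongside her model at several temperatures, with microsecond replicates at 277 K. Area, thickness and trans dihedral fraction should agree in value and slope, without extra curvature on cooling. Allowing for up to about 0.02 nm of excess cold thickness, she can then compare hydrophobic thicknesses with helix length at 0.15 nm per residue. Studying which lipids gather around the peptide would still call for the full composition.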